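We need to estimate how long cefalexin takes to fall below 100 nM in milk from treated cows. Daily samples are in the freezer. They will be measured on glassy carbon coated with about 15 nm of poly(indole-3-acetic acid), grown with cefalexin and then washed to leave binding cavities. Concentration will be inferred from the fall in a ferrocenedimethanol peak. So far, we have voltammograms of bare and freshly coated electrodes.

The depletion time depends first on the probe. Extraction leaves this film thinner and more porous, so ferrocenedimethanol may react almost freely whether or not cefalexin has bound. Milk could then appear clear too early. Blocking by the fresh coating cannot rule this out.

We will start with 10 mM ferricyanide in pH 7.4 phosphate buffer, because the extracted film should still hinder it. After 30 minutes in stirred 0.1 M NaOH, the peak, I₀, must rise substantially but stay clearly below the bare value. Full recovery will prompt checks of the probe and film.

We will rinse, incubate for about 30 minutes in stirred, probe-free sample, rinse identically and read I. Using a fresh film each time, we will calibrate S = (I₀ − I)/I₀ against log concentration over 10–1000 nM. Non-imprinted films will also be calibrated, since much of the response may be nonspecific.

Evidence for this probe choice is narrow, so blank milk and spike recovery must be satisfactory first. Only then will we fit concentration against time and estimate the 100 nM crossing.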